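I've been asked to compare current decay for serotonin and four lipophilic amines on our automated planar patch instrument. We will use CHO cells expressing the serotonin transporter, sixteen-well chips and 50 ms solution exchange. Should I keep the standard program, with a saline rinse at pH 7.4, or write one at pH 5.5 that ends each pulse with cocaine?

Fast exchange clears the channel around a cell, but these compounds can also get inside it. A hidden store of a permeant molecule keeps feeding the surface however well that surface is rinsed. Amine that entered as neutral base could emerge and bind again, and I would wrongly rank the best-stored compound as the slowest released.

Labs disagree about this effect, so I must test it on our chips. I'll write the new program, using pH 5.5 from the first run to reduce loading. Since some amine still gets in, each 5-second pulse at five to ten times Km will pass directly into 100 µM cocaine, which catches transporters as they face outward. Serotonin gets identical treatment, and I'll interleave plain pH 5.5 rinses. The gap from serotonin could close completely in cocaine, and whatever part disappears I'll attribute to rebinding.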